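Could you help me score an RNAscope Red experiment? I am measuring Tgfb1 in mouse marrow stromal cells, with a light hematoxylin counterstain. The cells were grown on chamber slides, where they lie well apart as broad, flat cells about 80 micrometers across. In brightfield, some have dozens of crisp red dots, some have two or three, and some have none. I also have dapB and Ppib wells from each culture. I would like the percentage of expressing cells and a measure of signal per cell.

Brightfield can miss red dots when small cells with dark nuclei are pressed together, as in marrow sections, and such slides need the chromogen's fluorescence imaged too. Your cells are large, separated and lightly stained, so their dots lie in plain view. Ordinary brightfield counting is appropriate.

1. Inspect the controls first. Ppib should give clear dots throughout its well, and dapB should be nearly blank. Repeat the staining for any culture whose controls fail.

2. Choose fields on a fixed grid so that striking cells do not steer your sampling. Photograph them at 40×, keeping illumination, exposure and white balance constant across wells.

3. Outline every intact cell that meets a consistent rule for image edges. If two cells happen to touch, leave dots on their common border unassigned.

4. Define an acceptable dot by color and size, using dapB to recognize debris and background. Select a minimum count per cell that very few dapB cells reach, such as fewer than 1%.

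5. Count the dots inside each outline, ideally without knowing which culture you are viewing. Note merged clusters separately, since they cannot be counted exactly.

6. Calculate percent positive as 100 times the number of cells meeting the minimum, divided by the number scored. Describe the others as "not detected."

7. Summarize dots per cell with a median and range, treating these as an approximate guide to transcript abundance. Move the minimum up and down by one dot to see whether your interpretation changes, since some cells have low counts.

8. Report percent positive and dot counts separately for each independent culture, and show representative images beside both controls.

You can do all of this with the microscope and slides you already have.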